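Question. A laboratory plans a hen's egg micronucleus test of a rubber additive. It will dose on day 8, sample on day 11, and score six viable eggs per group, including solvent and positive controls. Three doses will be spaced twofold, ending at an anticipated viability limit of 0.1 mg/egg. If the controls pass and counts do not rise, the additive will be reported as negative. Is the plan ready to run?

Model answer. The reporting rule accepts an absence of response even though toxicity permits very little exposure. A substance that kills at less than its effective dose will pass such a test whether or not it is active. Here, embryo deaths could keep the additive below the level that induces micronuclei, giving a false negative.

The day-8 run can proceed, but the rule must change: strong toxicity under 1 mg/egg without increased micronuclei requires a single-dose retest on day 9. On limited evidence, and for no established reason, embryos can then tolerate about two to ten times more. Repeated dosing has not been shown to help detection.

The protocol should specify new day-9 range-finding beyond 1 mg/egg, solubility allowing, followed by at least three doses up to the new limit, with both controls and sampling still on day 11.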